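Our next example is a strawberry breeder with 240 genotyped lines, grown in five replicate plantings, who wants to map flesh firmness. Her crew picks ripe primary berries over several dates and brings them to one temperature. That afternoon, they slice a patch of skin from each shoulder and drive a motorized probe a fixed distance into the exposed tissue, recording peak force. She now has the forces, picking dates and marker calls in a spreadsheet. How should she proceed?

She should take peak force as her phenotype and calculate adjusted line means in the ordinary way. Fit force = genotype + picking date + error, with genotype fixed and date random. Test date and block by likelihood ratio, remembering that date can absorb block differences. Then run the association analysis on those means, weighted by replication and allowing for relatedness.

When would we hesitate over a firmness instrument? We would hesitate if it gently compressed intact berries. Such readings can lose genetic signal, perhaps by folding skin, flesh, size and turgor into one number. In that setting, trained assessors' separate nine-point scores for skin and flesh stay primary until the machine matches their heritability and predictive ability.

But look at what her crew did. They removed the skin and pushed into the flesh itself. This is destructive penetrometry of exactly the tissue she asked about, so she has no reason to repeat the harvest for hand scores. She reports heritability as usual and, if many loci contribute, favors genomic prediction for selection.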